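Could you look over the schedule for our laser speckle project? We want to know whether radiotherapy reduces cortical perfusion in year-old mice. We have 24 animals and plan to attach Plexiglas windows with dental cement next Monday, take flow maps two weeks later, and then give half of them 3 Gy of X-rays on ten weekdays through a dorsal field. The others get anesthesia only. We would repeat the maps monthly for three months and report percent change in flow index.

Please cancel Monday's surgery and start with the irradiation. Your beam would cross the acrylic and cement, and a course like this can reduce the assembly's optical quality. Speckle contrast depends on static scattering as well as moving blood, so an altered window could read as altered flow. Your initial maps and your anesthesia group would both come from unexposed windows, leaving that error uncorrected.

Randomize now and treat both arms with nothing implanted. Attach all windows once skin and weight are satisfactory, perhaps one to two weeks after the last dose, though that timing is a practical guess. Map both arms together at one, two, and three months with unchanged settings. Report the difference from the unirradiated arm at each visit in place of percent change, and check that twelve per arm is enough without pairing.

The optical damage is only informally documented, and its effect on speckle is unknown. If pretreatment maps are essential, first establish in separate live mice that reflectance and vessel edges stay equivalent under dosed and undosed windows for all three months.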